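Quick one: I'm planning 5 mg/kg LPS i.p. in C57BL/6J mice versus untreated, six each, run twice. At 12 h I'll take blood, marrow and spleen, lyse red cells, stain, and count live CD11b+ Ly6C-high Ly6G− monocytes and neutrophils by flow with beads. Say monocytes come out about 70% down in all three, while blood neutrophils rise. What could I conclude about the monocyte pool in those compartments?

Beads give absolute counts of whatever falls in your gate, so extra neutrophils can't create an apparent monocyte drop. Could LPS push monocytes out of that gate? They would have to lose CD11b or Ly6C, or gain Ly6G. But LPS tends to raise CD11b, Ly6G stays neutrophil-restricted, and maturation to Ly6C-low cells takes roughly a day or more, so marker shifts are unlikely to hide 70% at 12 h.

You could conclude that the Ly6C-high monocyte pool has really shrunk in blood, marrow and spleen. Since all three fall, redistribution among them doesn't explain it. The counts leave open whether the cells died, adhered to vessel walls or entered other tissues.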